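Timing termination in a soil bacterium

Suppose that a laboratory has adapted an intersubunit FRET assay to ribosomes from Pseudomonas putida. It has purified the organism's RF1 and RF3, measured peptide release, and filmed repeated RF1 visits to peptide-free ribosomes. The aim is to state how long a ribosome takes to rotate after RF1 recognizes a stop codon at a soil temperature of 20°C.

This interval must be measured on ribosomes that still carry peptidyl-tRNA. In E. coli, a first termination includes a slow activation step that RF3 cannot hasten and that rebinding skips. With very short peptides, the wait is about 30 s at 20°C, though only about 1 s at 30°C. Adding release time to a rebinding time can therefore fall tenfold short in the cool. Whether P. putida behaves alike has to be tested.

Control the temperature and film for six minutes at 10 frames per second, with dyes lasting around 300 s. Omit ribosome recycling factor so that each ribosome can supply both first and later bindings. Vary RF3 from zero to saturation and fit the mean first waits to

τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]),

where ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are the unassisted and RF3-assisted rotation rates. Fix k3 by timing rotation from productive binding of labeled RF3, and fit later bindings without 1/ka. A gap between the two plateaus that far exceeds the release time points to activation.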